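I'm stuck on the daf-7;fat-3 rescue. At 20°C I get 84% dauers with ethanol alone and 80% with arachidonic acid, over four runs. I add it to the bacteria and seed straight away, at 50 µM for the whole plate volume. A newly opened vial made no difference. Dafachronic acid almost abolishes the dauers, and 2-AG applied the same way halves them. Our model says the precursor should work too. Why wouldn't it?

Most likely, too little arachidonic acid (AA) is reaching the worms' lipids because you're using the free acid. Switch to methyl arachidonate, which can rescue when added at seeding where free AA fails, probably because it crosses membranes more easily. For 50 µM in a 10 mL plate, mix 5 µL of 100 mM stock (31.9 mg/mL in ethanol) into the bacteria just before seeding, and run the free acid alongside. The 2-AG result doesn't control for delivery, because a signal can act directly in small amounts, whereas AA must survive on the plate and generally enter phospholipids before becoming 2-AG. A new vial wouldn't improve uptake or prevent oxidation on a drying lawn.

If the ester fails, I'd add sodium arachidonate to agar cooled to 55°C at 50, 100 and 200 µM, with 0.1% Tergitol NP-40 throughout. Let the lawns grow for two days in the dark so the bacteria incorporate it. Feed the mothers from L4 and score their progeny on fresh supplemented plates, since the second possibility is timing: the dauer decision begins in late L1, perhaps before depleted larvae can rebuild their stores. With either method, include vehicle, 2-AG and daf-7 alone, whose dauer level is the most rescue you should expect. Keep cholesterol and ethanol identical across arms, as both can affect dauer formation.

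In the same run, put fat-3 single mutants on plates made the old and new ways. Restored movement and growth will tell you within days whether AA is getting in. GC of washed double mutants is the firmer test. Look at EPA too, because the third possibility is that FAT-1 converts much of your AA to EPA. If EPA rises while AA stays low, try removing fat-1.

If AA is restored and the dauers persist, measure 2-AG by LC-MS, counting 1-AG too because it isomerises during handling. Low levels would suggest that synthesis is limiting, so extra precursor can't help. Normal levels would suggest that it is made in the wrong place or at the wrong time, or that added 2-AG acts pharmacologically. Only then would I revise the model. Dafachronic acid acts directly on DAF-12 and bypasses most upstream defects, so its rescue says little about this step.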